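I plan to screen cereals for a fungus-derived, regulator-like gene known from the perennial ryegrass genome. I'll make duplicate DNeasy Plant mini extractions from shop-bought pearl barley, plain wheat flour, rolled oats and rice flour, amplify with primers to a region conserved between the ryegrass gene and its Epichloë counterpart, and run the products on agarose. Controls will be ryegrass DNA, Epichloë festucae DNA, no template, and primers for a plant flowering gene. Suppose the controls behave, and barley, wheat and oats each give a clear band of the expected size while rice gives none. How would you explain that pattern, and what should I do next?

Let's put the pattern on the grass family tree. Ryegrass, oats, wheat and barley all belong to the cool-season subfamily Pooideae, while rice lies outside it. One transfer from a fungus into their shared ancestor, after the rice lineage split off, would give exactly these bands.

We should ask whether groceries suit a kit designed mainly for fresh plant tissue. It needs reasonably intact DNA and a manageable lysate, whereas these samples are starchy and the oats have been steamed. That can lower yield and fragment DNA, but PCR needs little template, and three samples have already amplified. Only the rice negative is vulnerable. Since the flowering gene amplifies from rice too, extraction failure is unlikely, provided that amplicon is at least as long as our target.

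We also assume that DNA from a cereal is cereal DNA, and our primers recognise a fungal sequence as well. Could we be amplifying fungus in the grain? Epichloë is not a normal endophyte of these cultivated cereals, and pearling and milling remove much of the surface mould. Traces of a relative such as ergot are possible, but they would need to carry matching primer sites and give a clear band of the right size in all three products. That is less likely than shared inheritance, and sequencing will distinguish the two.

Our best reading is therefore that barley, wheat and oats carry the gene, inherited from an ancient transfer into an ancestor shared with ryegrass. Next we sequence the bands, cloning them if wheat or oat copies give mixed traces, and build a tree with the ryegrass and fungal sequences. We expect distinct cereal sequences grouping with ryegrass. Then we search the cereal genome assemblies for the gene and its flanking plant sequence to confirm integration, and search rice too, because primer mismatch alone could explain a missing band.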